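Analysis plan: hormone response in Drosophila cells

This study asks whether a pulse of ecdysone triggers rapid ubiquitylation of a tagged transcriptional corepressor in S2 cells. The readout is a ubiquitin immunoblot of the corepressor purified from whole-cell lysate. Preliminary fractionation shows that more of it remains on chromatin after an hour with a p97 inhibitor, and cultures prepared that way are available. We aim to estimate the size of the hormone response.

Primary comparison. The estimate will come from inhibitor-free cultures with and without hormone. Blocking either p97 or the proteasome ahead of a stimulus can blunt induced ubiquitylation, probably by exhausting free ubiquitin. Pretreated cultures could therefore hide a real response despite retaining more corepressor on chromatin.

Sampling. A brief drug-free time course will fix the harvest time. Extraction will be denaturing and include nuclease.

Calculation. Each sample's score will be (ubiquitin / recovered corepressor) divided by that ratio in unstimulated vehicle. Chromatin abundance will be reported separately and will not count as evidence of modification.

Inhibitor check. Evidence for suppression comes from human UV responses and is inconsistent across laboratories, so we will test it here. Vehicle, one-hour pretreatment and drug added with hormone will each have an unstimulated control. Simultaneous addition has not been validated and will be adopted only if it exceeds vehicle.

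Interpretation. We will also measure free ubiquitin and a second induced substrate. Reductions in both will be taken to support depletion. A response missing only after pretreatment will not be scored as negative.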